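Anyone testing an autophagy stimulant would expect more LC3, the standard marker of this cellular recycling. But my reading says that the process destroys the marker as well as making it. In already active cells, a good drug can lower LC3, and blocking degradation prevents that fall.

Immunologists likewise count macrophages in a mouse's inflamed abdomen to judge their mobility. Sluggish cells can give normal counts, possibly because entry and exit both slow down. In each case, I note, an amount is being mistaken for a flow.

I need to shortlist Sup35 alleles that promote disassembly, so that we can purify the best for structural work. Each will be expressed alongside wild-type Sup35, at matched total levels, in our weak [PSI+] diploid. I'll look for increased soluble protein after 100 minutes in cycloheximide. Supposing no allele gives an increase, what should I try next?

Soluble Sup35 is my LC3, or my cell count. Fragmentation by Hsp104 supplies it, while aggregate ends consume it even with translation halted. A weak variant therefore loses soluble protein during the chase, and a useful allele may do no more than prevent the loss. My shortlist could be empty because the pass mark was wrong.

Before making new alleles, I'd rescore these by their after/before ratios, with the wild-type ratio replacing 1 as the pass mark. Then I'd repeat the promising ones and wild type in at least five replicates, with and without 3 mM guanidine hydrochloride. The autophagy control blocks removal, but this one inhibits Hsp104 and cuts supply, so it should bring a fall back. An allele makes my list if its ratio is significantly above wild type and guanidine significantly lowers it, restoring the decline.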